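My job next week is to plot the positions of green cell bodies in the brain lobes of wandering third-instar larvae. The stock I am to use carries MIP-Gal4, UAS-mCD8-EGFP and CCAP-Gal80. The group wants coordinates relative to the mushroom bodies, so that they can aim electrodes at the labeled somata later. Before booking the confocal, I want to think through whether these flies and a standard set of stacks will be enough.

This genotype makes me pause, because at this stage CCAP-Gal80 leaves some MIP-Gal4-driven EGFP in the CCAP neurons of abdominal neuromeres 1–4. If I had to show that those ecdysis neurons were out of the pattern, I would use Burs-Gal80 or Pburs-Gal80, which suppress the reporter there, and confirm it by staining.

But I am only locating cell bodies in the brain lobes. The cells with leftover label have their somata in the abdominal part of the ventral nerve cord, well away from my field of view. However bright they are, and whatever keeps them green, I can't mistake one for a brain cell body. None of my coordinates depends on their being dark, so rebuilding the stock would cost generations of crosses and gain nothing for this map.

What the job does need is consistent mounting, stacks through the full depth of both lobes, and a counterstain that shows the mushroom bodies. I'll use the existing CCAP-Gal80 flies and book the microscope.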